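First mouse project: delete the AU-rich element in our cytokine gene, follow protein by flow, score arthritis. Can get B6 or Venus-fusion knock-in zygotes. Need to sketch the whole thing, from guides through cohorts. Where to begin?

I'd make the deletion in B6 and score arthritis there. Venus could weaken the cytokine enough to hide disease from overproduction, even if knock-in mice look healthy and make normal amounts. If there's no good flow antibody, make the same deletion in knock-in zygotes too, for expression, after confirming that they retain the native 3' UTR. Edit each separately, since tag and deletion are too close to separate by breeding. Venus may prove harmless, which scoring both deletion lines together would test.

1. Check whether the mouse already exists, book the transgenic core and start animal approval.
2. Choose two guides per side with CRISPOR, sparing the stop codon and polyadenylation signal. Test pairs in blastocysts.
3. Have the core electroporate 100 to 150 zygotes per background with Cas9 RNP and a bridging oligo with roughly 60-base arms.
4. Sequence the mosaic founders and their offspring, then backcross two independent lines twice. Freeze sperm early, because inflammation can impair breeding.
5. Stimulate cells for four to six hours with brefeldin A, including unstimulated controls, and stain intracellularly or read Venus. Confirm secretion by ELISA and mRNA stabilization by actinomycin D chase in each background.
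6. Pilot all three genotypes, recording weight, ankle thickness and blinded paw scores weekly from weaning to 16 weeks, then joint histology.
7. Size cohorts from the pilot, typically 10 to 15 littermates per genotype and sex. If nothing develops spontaneously, try serum-transfer arthritis.

Allow 12 to 18 months. If this is TNF, expect arthritis and ileitis even in heterozygotes and severe early disease in homozygotes, so agree humane endpoints before founders arrive.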